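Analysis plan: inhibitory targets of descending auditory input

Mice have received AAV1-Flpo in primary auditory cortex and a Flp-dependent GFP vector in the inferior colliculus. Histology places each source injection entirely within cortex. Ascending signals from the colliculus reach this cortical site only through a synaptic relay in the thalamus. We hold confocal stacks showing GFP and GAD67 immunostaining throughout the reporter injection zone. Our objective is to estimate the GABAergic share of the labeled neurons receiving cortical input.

A hasty count could mistake retrogradely infected neurons for recipients if the counted region sent axons to the AAV1 injection. Such circuits require comparing labeled somata with terminal and retrograde tracer distributions. Here the return pathway relays in thalamus, leaving no collicular terminals at the injection, so we will count as usual.

For each mouse, we will divide GFP-positive, GAD67-positive somata by all GFP-positive somata and report the result for putative cortical recipients. Because transsynaptic labeling has performed unevenly across laboratories, we will check its consistency between animals before averaging.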